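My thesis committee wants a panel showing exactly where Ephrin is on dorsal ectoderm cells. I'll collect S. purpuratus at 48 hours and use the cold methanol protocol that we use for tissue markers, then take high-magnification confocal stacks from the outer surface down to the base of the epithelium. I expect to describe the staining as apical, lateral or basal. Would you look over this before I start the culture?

What catches my eye is that you are borrowing a tissue-marker fixation for a subcellular question. Methanol will label dorsal ectoderm correctly. However, those cells also extend cytonemes, very thin actin-containing threads, into the blastocoel, and that is where most Ephrin staining is found after fixation in the cytoskeleton-stabilizing buffer PEM. Neither methanol nor regular buffered formaldehyde displays them, though the evidence on that point is modest and descriptive. Your panel could look excellent and wrongly confine the ligand to cell bodies.

Here is how I would proceed.

First, change to PEM fixative, which conventionally combines formaldehyde with PIPES, EGTA and magnesium. Copy the composition from an established sea urchin protocol, as variants may not work equally well. Twenty minutes in a modified PEM is known to work. The finding rests on a single antibody, so if yours is a different one, keep a methanol portion of the same culture and image it identically.

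Second, wash the embryos in PBS, block them and apply your antibody. Counterstain the PEM embryos with phalloidin so that you can tell whether Ephrin-positive strands contain actin.

Third, choose optical sections in which the ectoderm is seen edge-on, and use DIC to place its basal boundary. Don't end the acquisition there. The threads can continue for another 15 µm, and you need their tips in view.

Fourth, photograph the ventral ectoderm of the same embryos. Its cytonemes lack Ephrin, which gives you a built-in negative control.

Finally, should the actin channel show no threads at all, look at living embryos expressing Lifeact-GFP or membrane GFP before writing that there are none.

If the committee asks whether PEM produces the threads, the answer is no, because live embryos have them. Keep the legend to location, since the images won't show that Ephrin needs them to signal, and make the panel from PEM-fixed embryos.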